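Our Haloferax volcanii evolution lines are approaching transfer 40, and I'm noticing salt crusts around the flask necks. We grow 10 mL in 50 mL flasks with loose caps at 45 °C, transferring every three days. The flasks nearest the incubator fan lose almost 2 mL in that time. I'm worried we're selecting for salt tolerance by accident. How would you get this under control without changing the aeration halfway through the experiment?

I'd humidify the incubator and leave the flasks, caps, volume and shaking speed alone. Losing 2 mL concentrates the medium by 25%, taking the usual 18% salt water to about 22.5%. H. volcanii tolerates that, but it is enough to impose selection, and unevenly across your lines.

Secure a wide tray of distilled water in the incubator, refill it before it dries, and clean it weekly. Move the cultures away from the fan, or shield them with a row of water-filled flasks, and randomize positions at each transfer.

Test this with flasks of sterile medium, weighed before and after three days, aiming for losses below about 0.5 g. If they still lose too much, weigh the cultures daily and restore their starting mass with sterile distilled water. Add it dropwise while swirling, since local dilution can lyse the cells. Tighter caps or sealing film would change gas exchange. Keep crusts out of your inoculum, and check whether medium is splashing onto the necks.

Freeze every line before the change, switch them all at the same transfer, and record their previous positions. To see whether selection has already happened, compare the ancestor and evolved lines at 18%, 21% and 23% salt water after a common preculture. General adaptation should help at all three, whereas an advantage that grows with salinity, especially in lines nearest the fan, points to salt adaptation.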